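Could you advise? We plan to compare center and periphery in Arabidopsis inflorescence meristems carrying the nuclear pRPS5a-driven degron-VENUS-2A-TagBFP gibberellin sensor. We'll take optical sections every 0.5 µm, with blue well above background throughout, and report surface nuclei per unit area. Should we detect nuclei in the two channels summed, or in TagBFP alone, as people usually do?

Many would worry about missing nuclei between sections, but yours are spaced much more closely than a nucleus is wide.

Comparing regions with a two-color reporter does bring another risk to mind. Dividing signals that don't stay proportional creates false differences, as when a calcium dye's two signals fade unequally and mimic a calcium change. With your construct design, VENUS/TagBFP is inexplicably low at the center even without a degron, which inflates estimates of stem-cell signaling.

For that to hurt, though, you must divide one brightness by the other, and you're counting nuclei. Each counts once, whatever its color balance. Use TagBFP alone, since the degradable VENUS would only make detection more uneven. Segment the surface layer in three dimensions, divide each region's count by its surface area, and compare center with periphery within each plant.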